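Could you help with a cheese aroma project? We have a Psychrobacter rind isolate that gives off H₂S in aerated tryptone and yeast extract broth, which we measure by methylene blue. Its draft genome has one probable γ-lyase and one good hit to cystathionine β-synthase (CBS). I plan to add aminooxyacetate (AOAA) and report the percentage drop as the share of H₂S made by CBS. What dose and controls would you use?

Start at 50 μM, but be ready for H₂S to go up. Many bacterial CBS hits are actually the cysteine synthase CysK, a sulfide consumer that shares the pyridoxal phosphate cofactor targeted by AOAA. Blocking it while your lyase runs would leave extra sulfide, even in a broth this rich. The change would then say nothing about a CBS share.

1. Look up the hit's annotated reaction. Making cysteine from O-acetylserine and sulfide predicts a rise with AOAA, whereas a true sulfide-producing CBS could give a fall.
2. Run untreated, AOAA and 7.5 mM propargylglycine cultures side by side. The last tests the lyase.
3. Divide sulfide by cell density, and leave room on your standard curve for readings above the control.
4. Titrate AOAA, since larger doses may inhibit the lyase too.
5. If genetics is possible, delete and complement the hit. A rise with both drug and deletion, with the deletion's effect reversed by complementation, indicates a sink.

Support for this pattern comes from a single species and the drug's target is inferred, so establish the direction and size in your isolate.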